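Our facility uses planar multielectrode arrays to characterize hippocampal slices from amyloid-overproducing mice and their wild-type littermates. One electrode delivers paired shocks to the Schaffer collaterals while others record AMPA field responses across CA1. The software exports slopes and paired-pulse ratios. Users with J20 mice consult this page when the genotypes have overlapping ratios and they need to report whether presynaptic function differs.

1. **Treat overlap as leaving release unresolved.** Amyloid might desensitize resting AMPA receptors and inflate a ratio that increased release would otherwise reduce. Extra electrodes cannot average away a shared bias.
2. **Base the verdict chiefly on FM1-43 or pHluorin imaging of both genotypes.** These signals bypass the receptors, so prefer them if the array disagrees. Release can rise in J20 mice or at low oligomer doses, and fall in APP/PS1 or 5xFAD mice or at higher doses.
3. **Seek corroboration with 100 µM cyclothiazide in both genotypes.** This prevents desensitization. Match solvent and timing, wait at least 10 minutes, and inspect channels for population spikes as responses grow.
4. **Repeat the pairs, including 25 and 50 ms gaps.** Differences are clearest there. Compute mean second slope over mean first slope. A lower ratio with a stronger first response favors increased release.
5. **Keep slices without cyclothiazide on the same schedule.** The drug has effects of its own, which vary between labs, and masking remains unreplicated. Unless it raises your wild-type ratio beyond drift, your data do not support masking.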